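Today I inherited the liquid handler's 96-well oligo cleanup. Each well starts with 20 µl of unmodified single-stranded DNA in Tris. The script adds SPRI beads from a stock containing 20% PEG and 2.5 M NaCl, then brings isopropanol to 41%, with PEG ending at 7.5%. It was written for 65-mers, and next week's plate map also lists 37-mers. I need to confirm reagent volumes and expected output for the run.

Each well's yield arises from DNA partitioning between beads and liquid before the robot aspirates to waste. That partition depends steeply on length, just as it does in a tube. The present script should keep nearly all of a 65-mer while discarding about nine-tenths of a 37-mer. I could easily have blamed those wells on the tips or magnet.

The shorter strands need about 48% isopropanol to reach half recovery, so I will program 51% and budget for roughly four-fifths. The total per well becomes 20/(0.625 − 0.51), or 174 µl. Beads must make up 37.5% to hold PEG steady, which means 65 µl of suspension and 89 µl of pure isopropanol. I need wells deep enough to mix that volume.

Alcohol delivery matters most, because dripping or evaporation that costs three percentage points could nearly halve recovery. I will verify the dispense, then run spare 37-mer at 48%, 51% and 54%. Fluorometry of input and eluate will tell me whether these estimates hold for our beads and deck.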